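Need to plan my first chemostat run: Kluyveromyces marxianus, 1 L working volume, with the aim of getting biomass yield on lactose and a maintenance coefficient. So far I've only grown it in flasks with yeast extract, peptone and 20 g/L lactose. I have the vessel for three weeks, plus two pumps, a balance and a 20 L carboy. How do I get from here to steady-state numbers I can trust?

Move to a defined medium first, because yeast extract and peptone supply carbon and inflate the yield. Use Verduyn mineral medium with vitamins and 5 g/L lactose, adding the sugar and vitamins filter sterilised. Spend three days testing it in flasks while calibrating the pumps.

Run at 30 °C, pH 5.0 and 1 L/min air, stirring to keep dissolved oxygen above 30%. One pump feeds, while the other runs faster on a tube set at the liquid surface. Without pH control, replace ammonium with urea to limit acidification. Start feeding as the batch exhausts its lactose.

Try dilution rates of 0.1, 0.2, 0.3 and 0.05 per hour, then repeat 0.1 to check for adaptation. Allow five volume changes, then take three samples one volume change apart, looking for dry weights within 5%. That takes about two weeks and 35 to 40 L, so arrange a sterile refill. Measure flow by weighing the feed, and check the actual culture volume.

Sample directly from the vessel, filtering immediately for residual lactose and ethanol. Plot specific lactose uptake against dilution rate, omitting any fermenting points. The slope is the reciprocal of the true yield, and the intercept is maintenance. That intercept is small, so report its confidence interval and spend spare days at the lowest rate. Fit a drip break to stop yeast growing up the feed line.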